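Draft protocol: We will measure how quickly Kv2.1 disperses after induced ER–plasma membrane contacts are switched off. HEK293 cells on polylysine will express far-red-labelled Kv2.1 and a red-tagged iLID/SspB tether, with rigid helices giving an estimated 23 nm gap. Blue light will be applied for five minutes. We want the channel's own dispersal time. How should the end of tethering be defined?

Comments: This clock starts when two surfaces part, and they are held by many long links. Such attachments can survive well beyond the switching of single molecules, probably because greater reach engages more links over more area.

Your wide gap admits Kv2.1, which narrow gaps largely exclude. However, longer rigid spacers also give faster-forming, larger contacts that dissolve more slowly and less completely, despite what effective concentration suggests. Treating lights-off as release would attribute the tether's persistence to the channel. Even the spacer-free half-time of about six minutes will be too short.

1. Keep expression and illumination matched between cells.
2. Image tether and channel together at non-activating wavelengths, segmenting the tether's plasma membrane partner.
3. Fit contact area with a free plateau, and record until it is stable.
4. Time dispersal from the loss of each tether patch, and report patches that remain separately.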